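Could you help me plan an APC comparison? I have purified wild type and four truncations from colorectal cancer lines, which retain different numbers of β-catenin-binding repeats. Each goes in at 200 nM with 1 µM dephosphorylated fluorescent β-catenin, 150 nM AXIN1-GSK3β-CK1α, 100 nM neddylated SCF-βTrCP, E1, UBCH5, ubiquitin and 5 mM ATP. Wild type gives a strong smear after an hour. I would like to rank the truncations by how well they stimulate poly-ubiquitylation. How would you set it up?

Put about 5 µM CHIR-99021 in every comparison tube before the ATP, and stop at 30 minutes. At full activity, that much AXIN1-kinase complex drives extensive ubiquitylation without APC, so your truncations would probably look alike. Partial GSK3 inhibition cuts the unassisted reaction hardest, and you can expect wild type to stand roughly sixfold above it.

The best dose rests on little evidence, so first try wild type and no APC at 0 to 20 µM, with equal DMSO, for 15, 30 and 60 minutes. Take the widest ratio that leaves a quantifiable baseline and spare substrate. If the uninhibited pair is already far apart, leave the drug out.

Then run the panel three separate times. Using β-catenin fluorescence, define f as the signal above the di-ubiquitylated band over the lane total, and report [f(variant) − f(no APC)]/[f(wild type) − f(no APC)]. Expect broad groups, and check them at 60 minutes and by phosphodegron blot.

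Use kinase-dead GSK3β as your negative control. Against 5 mM ATP, this inhibitor dose only slows the reaction.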